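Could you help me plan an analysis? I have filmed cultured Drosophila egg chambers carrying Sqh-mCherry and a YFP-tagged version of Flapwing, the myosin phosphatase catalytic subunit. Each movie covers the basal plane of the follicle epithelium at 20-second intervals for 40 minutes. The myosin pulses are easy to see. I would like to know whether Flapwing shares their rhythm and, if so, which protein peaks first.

Basal phosphatase moves toward the myosin-rich patch during each pulse, with little change in its cell-wide level. Any mask spanning most of the cell therefore averages brightening pixels with dimming ones and can erase the rhythm. Here is what I would do.

Align each cell on its centroid and make a time average of Sqh. Without looking at Flapwing, put a small square within the half-maximum contour of the strongest medial patch, clear of junctions. Leave it at that position in the cell throughout.

Read both channels from the square and from the entire basal outline, correct for bleaching, and divide each trace by its mean. Flapwing pulsing in the square but not across the outline points to redistribution.

For timing, use the local traces. The first autocorrelation peak after zero gives the period, and the peak of corr[Sqh(t), Flapwing(t + τ)] gives the delay. Positive τ means Flapwing follows, and you can expect roughly a minute.

There is no established best square size, so try several in a few cells and adopt the smallest that gives a steady delay.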